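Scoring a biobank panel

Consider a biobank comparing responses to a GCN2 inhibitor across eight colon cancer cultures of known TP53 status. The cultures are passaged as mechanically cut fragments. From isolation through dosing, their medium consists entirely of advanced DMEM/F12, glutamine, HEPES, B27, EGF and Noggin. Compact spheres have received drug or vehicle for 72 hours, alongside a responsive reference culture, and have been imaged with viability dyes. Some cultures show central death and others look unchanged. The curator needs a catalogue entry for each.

Compare each treated culture directly with its own vehicle, scoring the core separately from the rim. The existing images are suitable for this. Negatives become ambiguous when spheres are dosed with the ROCK inhibitor Y-27632, which can eliminate core killing and calls for a repeat with and without it. This biobank's recipe contains no ROCK inhibitor, so standard scoring applies.

1. Check that treated and vehicle spheres are comparable in diameter and compaction. Dense packing creates the nutrient gradient that can make central cells rely on GCN2 in ordinary medium.
2. Draw core and rim regions by a consistent rule, and sample nearby background.
3. Calculate corrected dead-cell fluorescence for each region as integrated density − (region area × mean background).
4. Subtract the corresponding vehicle value, and confirm that the reference culture responded.
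5. Where core death rises, stain for cleaved PARP or cleaved caspase-3 to establish apoptosis.
6. List TP53 status beside each score. The response appears to depend on functional TP53, so mutant cultures may well be negative.
7. For unchanged cultures, confirm drug activity by showing that it stops ATF4 from rising on starvation. Death under glutamine restriction is an unsuitable control and remains exploratory, because laboratories disagree about whether losing GCN2 activity harms or helps such cells.
8. Enter each culture as showing core killing or no detectable killing, together with the compound, dose, medium and exposure time.

These entries describe death alone. A culture may survive yet proliferate more slowly, which requires a separate growth measurement. The evidence behind this pattern of responses is also narrow, and results are mixed between laboratories. Check the TP53 association against the panel's own data, and use knockdown before attributing a compound's effect to GCN2.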